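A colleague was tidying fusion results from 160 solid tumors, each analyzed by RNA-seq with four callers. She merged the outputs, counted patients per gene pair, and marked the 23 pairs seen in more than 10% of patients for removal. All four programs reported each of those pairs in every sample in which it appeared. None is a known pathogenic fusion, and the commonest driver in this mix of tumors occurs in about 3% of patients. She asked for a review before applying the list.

Merged counts mislead when one noisy caller reports a pair in many patients who lack it, so that a real fusion looks like a common artifact. The remedy then is to require agreement among callers before counting patients. Here, however, all four programs supported every occurrence of the 23 pairs. No lone caller inflated their frequencies, and recounting by agreement would return exactly the same numbers. The cutoff also sits comfortably above the prevalence of the commonest driver. Her list is sound, and she should apply it as planned.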